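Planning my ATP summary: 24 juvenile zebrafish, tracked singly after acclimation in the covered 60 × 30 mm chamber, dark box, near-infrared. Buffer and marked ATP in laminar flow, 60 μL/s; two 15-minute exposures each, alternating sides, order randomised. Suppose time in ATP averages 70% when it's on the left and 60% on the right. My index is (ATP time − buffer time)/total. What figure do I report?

With ATP on the left, I get an index of 0.70 − 0.30 = 0.40, and with it on the right, 0.60 − 0.40 = 0.20, assuming all tracked time is assigned to one stream or the other.

Does that asymmetry undermine averaging? It suggests a leftward bias of about five percentage points, or 0.10 index units. But each fish gets both sides for equal times in randomised order, so that bias cancels. Side preference alone would put one value below 50%, and both are above it.

I also consider the delay in establishing the streams. Assuming a depth of roughly 3 mm, the chamber holds about 5.4 mL and turns over in about 90 seconds. That is only a tenth of an exposure, so it might slightly dilute the preference without changing the reading.

I would report a mean preference index of +0.30, equivalent to 65% of time in ATP. I would average the two exposures within each fish, calculate the confidence interval across the 24 fish, and give the side-specific values of +0.40 and +0.20 alongside it.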